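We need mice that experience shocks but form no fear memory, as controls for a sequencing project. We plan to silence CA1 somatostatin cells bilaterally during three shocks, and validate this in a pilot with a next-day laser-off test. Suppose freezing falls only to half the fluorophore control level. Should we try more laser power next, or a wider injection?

Both options tune a treatment given during learning against a score taken without it. That score can fall because less was stored, or because recall has come to rely on the treatment.

Your silencing probably steers the memory into disinhibited pyramidal cells that ordinary cues reactivate poorly. You could therefore drive freezing lower still and end up sequencing "no memory" controls that carry a fear association.

Before changing either, try silencing the same cells again. This can reveal fear that a laser-off test misses, although results differ among labs and your pilot will have to check it. A day after training, ahead of the laser-off test, give two minutes off, three on and two off, without shocks and with unchanged fibers, wavelength and power. Do so in the training context and a distinctly new one, in counterbalanced order. Include fluorophore controls and opsin mice shocked without light.

If only the mice silenced during shocks show a reversible rise, in either context, they formed a memory, and you should choose another control for the sequencing.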